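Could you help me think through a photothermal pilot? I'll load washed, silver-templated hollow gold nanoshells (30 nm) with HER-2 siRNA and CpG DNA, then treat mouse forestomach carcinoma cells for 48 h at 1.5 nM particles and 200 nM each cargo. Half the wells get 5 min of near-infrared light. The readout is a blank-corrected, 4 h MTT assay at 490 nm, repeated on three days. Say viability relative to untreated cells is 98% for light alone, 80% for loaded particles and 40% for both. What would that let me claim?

Independent effects would leave about 78% viability (0.98 × 0.80), so 40% indicates a substantial interaction between light and loaded particles. Could the nanoshells themselves be toxic, perhaps through residual silver? Possibly, but the dark wells carry the same dose, which limits that contribution to roughly the 20% loss seen there. It cannot explain the further halving under light. Assigning that 20% to HER-2 silencing, or the extra loss to heat versus cargo release, would require bare-shell and scrambled-siRNA groups.

If the three days agree, you can claim that the formulation modestly reduces MTT viability in the dark, and that otherwise harmless near-infrared light halves what remains, consistent with photothermal action.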